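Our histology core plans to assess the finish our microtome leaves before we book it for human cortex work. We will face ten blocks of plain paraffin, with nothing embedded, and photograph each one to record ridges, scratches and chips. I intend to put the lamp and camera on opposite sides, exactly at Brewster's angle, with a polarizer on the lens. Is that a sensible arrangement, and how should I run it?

Yes, use the exact angle. It becomes a problem when you need to see anatomy in paraffin-embedded human neocortex, where it gives weak tissue contrast and prominent vertical stripes. For that job you would keep the polarizer and raise the lamp a few degrees. Your blocks contain only wax, so there is no gray or white matter to distinguish. The surface itself is your subject, and a mirror reflection is sensitive to small changes in its slope.

Place the lamp and camera each 57° from the surface normal, which is arctan(1.54) for paraffin. Rotate the polarizer to pass the s-polarized reflection, so that smooth wax looks bright. Choose an exposure that does not saturate, focus on the face and include a scale in one frame. Hold the lighting and exposure constant across all ten blocks, and record the cutting direction for each.

Leave out any stripe filtering, which could erase the ridges and scratches you want to document. Go ahead with exact alignment and assess the finish from the unfiltered photographs.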